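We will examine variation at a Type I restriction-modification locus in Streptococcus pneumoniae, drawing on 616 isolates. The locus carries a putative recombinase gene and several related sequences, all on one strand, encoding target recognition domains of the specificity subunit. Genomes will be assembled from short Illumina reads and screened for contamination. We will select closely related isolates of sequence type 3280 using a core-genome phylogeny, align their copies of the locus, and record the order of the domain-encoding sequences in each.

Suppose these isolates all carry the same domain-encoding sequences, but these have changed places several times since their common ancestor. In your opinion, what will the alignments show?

The useful comparison is between the lengths being moved and the lengths the reads can bridge. A target recognition domain takes roughly 450 to 600 bases to encode, while Illumina reads are roughly 100 to 150 bases long, from fragments of roughly 300 to 500. Segments on one strand can change places through recombination at direct repeats, such as by excision and reinsertion, without reversing orientation.

Misassembly could imitate this if nearly identical stretches were longer than the fragments. However, domains recognising different targets usually differ extensively, so most reads within them will be unique. The troublesome parts are the shared flanking repeats, probably tens to a couple of hundred bases long, which read pairs can generally span. At ordinary depth, each junction should have tens of supporting pairs. A longer repeat would more often break a contig than produce a clean, false order, so it would mainly cost a few isolates.

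The rate of rearrangement also matters. If switching scrambled the locus during the roughly 20 to 30 generations of colony growth, no single order would dominate. Several changes over the history of a lineage require nothing so fast. Even at an illustrative one switch per thousand divisions, only about 2 to 3 percent of the culture would differ, and the assembly would report the majority. Meanwhile, point mutations at roughly a few per genome per year would barely touch a locus of several kilobases.

The alignments should therefore show the same, nearly identical domain-encoding blocks in different orders among ST3280 isolates, all still on the same strand, with breakpoints at the shared repeats and conserved flanks. A strictly collinear alignment will display these as paired gaps or divergent patches, so each block should be labelled separately and its junctions checked against read pairs. The pattern would indicate real shuffling within the locus, probably changing specificity wherever the domains in the expressed gene differ, although reversions could hide some events.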